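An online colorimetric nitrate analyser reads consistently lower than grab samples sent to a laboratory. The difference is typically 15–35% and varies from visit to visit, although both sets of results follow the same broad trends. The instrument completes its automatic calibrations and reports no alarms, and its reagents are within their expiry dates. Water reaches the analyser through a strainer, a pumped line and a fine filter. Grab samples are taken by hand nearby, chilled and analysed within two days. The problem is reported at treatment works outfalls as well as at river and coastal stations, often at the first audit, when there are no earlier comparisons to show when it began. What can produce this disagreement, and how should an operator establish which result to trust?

The likeliest cause is nitrate loss in a fouled sampling system, so provisionally favour the laboratory. Automatic calibration usually bypasses the intake and cannot detect this. These are the main possibilities:

- Biofilm in the strainer, line or filter consumes nitrate, varying with temperature and residence time. Clean or replace them, shorten and shade the line, and flush for longer.
- Incomplete reduction to nitrite lowers readings when samples reduce less efficiently than standards. Compare equal nitrate and nitrite spikes in site water, and service the reduction stage if conversion is below about 90%.
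- Salinity or organic matter alters the response or blank. Use matrix-matched standards, sample blanking or dilution.
- Copper leaching from a strainer, guard or brass fitting can suppress Griess colour, especially in estuarine water, probably because Cu(I) destroys the dye's diazonium precursor. Even analysers with copperised cadmium columns are vulnerable. Use plastic intake parts.
- An overstrength calibrant gives a steady proportional bias. Replace it, and confirm both results use the same units and treat nitrite alike.
- The grabs may represent different water, or gain nitrate through nitrification in ammonium-rich effluent. Sample at the intake, allow for line delay, and filter immediately.

One visit can separate most of these. Before cleaning anything, collect water at the intake and after the analyser's filter, ideally in triplicate. Filter and split each sample, running half directly on the analyser and sending half to the laboratory. Give both an independent certified standard and a site sample spiked to roughly double its concentration.

If both methods find less nitrate after the filter, the sampling system is responsible. If either misses the standard by more than about 10%, investigate its calibration or chemistry. A correct standard with spike recovery outside about 90–110% points to the matrix. If everything agrees, look at grab location, timing and storage.

If the intake contains copper, take grabs clear of it and run the same fresh site water through that intake and an all-plastic one. Clean standards and copper spikes can miss the effect with cadmium reduction.

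Trust the result that passes both standard and spike checks on water representative of the intake. If that leaves it unresolved, use a second laboratory with a method suited to the salinity. Repeat the comparison after cleaning, then weekly, to set the maintenance interval. Flag earlier data rather than rescaling them, because the bias varies.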